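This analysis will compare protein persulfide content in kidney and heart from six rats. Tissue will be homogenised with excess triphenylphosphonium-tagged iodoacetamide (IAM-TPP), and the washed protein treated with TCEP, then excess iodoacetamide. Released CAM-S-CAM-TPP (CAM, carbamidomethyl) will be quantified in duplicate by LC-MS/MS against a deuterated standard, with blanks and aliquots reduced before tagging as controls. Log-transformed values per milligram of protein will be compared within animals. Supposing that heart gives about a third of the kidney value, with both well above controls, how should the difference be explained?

It helps to follow the outer sulfur of the persulfide. IAM-TPP converts protein-S-SH to protein-S-S-CAM-TPP, while ordinary thiols become thioethers that TCEP cannot cleave. Washing removes excess reagent and the products of free sulfide, glutathione persulfide and most sulfide shed by iron-sulfur clusters. TCEP then releases HS-CAM-TPP, leaving the cysteine sulfur on the protein, and iodoacetamide caps it to give your analyte. The deuterated standard corrects for differences in ionisation between the tissues.

The first place you could lose that sulfur is before or during tagging, through oxidation or through a free thiol attacking the new mixed disulfide and releasing the tag into the wash. Heart's myoglobin could plausibly add some oxidative loss. However, homogenising directly in excess reagent traps persulfides and blocks competing thiols together. To create your result, recovery from heart would have to be only a third of that from kidney, which is unlikely with equally prompt handling. Shared losses would lower both values and preserve the ratio.

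Sulfur could also enter from another source, particularly the iron-sulfur clusters abundant in both organs. Free sulfide mostly becomes the doubly tagged thioether, which has a different mass and washes away, so only the fraction that first attaches to protein would count. That is unlikely to give kidney a threefold excess over mitochondria-rich heart. Your low pre-reduced controls also argue against reagent carryover or signal from ordinary thiols.

I would read the result as a real difference, with heart holding about a third as much persulfide per milligram of protein. The likeliest explanation is kidney's greater capacity for making sulfide and persulfides, particularly through cystathionine γ-lyase and cystathionine β-synthase, with heart's large mass of contractile protein perhaps diluting its value further. The assay measures the standing pool, so separating faster formation from slower removal would need enzyme measurements.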